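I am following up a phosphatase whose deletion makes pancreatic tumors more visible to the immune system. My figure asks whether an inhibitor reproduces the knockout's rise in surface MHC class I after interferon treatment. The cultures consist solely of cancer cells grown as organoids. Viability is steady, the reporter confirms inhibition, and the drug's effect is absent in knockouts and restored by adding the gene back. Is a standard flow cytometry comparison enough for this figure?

It is enough. Such controls can mislead when a drug circulates through an animal, where it may deplete immune cells even while shrinking tumors as the knockout does. Laboratories differ on that finding, so any future animal work should test it directly. Your organoids contain no leukocytes or precursors to suppress, and your claim concerns the cancer cells themselves.

Gate on live single cells, subtract background, and compare median MHC class I fluorescence for drug versus vehicle and knockout versus parental. Report fold changes with confidence intervals from independent cultures.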